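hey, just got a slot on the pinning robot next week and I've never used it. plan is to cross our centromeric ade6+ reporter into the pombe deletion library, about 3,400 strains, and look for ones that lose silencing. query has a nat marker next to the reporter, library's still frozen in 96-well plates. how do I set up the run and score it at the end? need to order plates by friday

I'd run it at 384 density, which turns about 36 library plates into nine, then go to 1536 quadruplicates for the cross. Allow three to four weeks, so book repeat robot sessions now, plus training and a practice run. Check that your query is h- if the library is the usual h+ Bioneer set, and that its native ade6 is mutant.

Order about 150 rectangular plates that fit the robot, enough for two runs with spares, plus G418, clonNAT and pads in each density (ask the operator how many). Pour level and dry for a day or two, since wet plates smear. Start the library now if you can: thaw, spin before unsealing, and pin onto YES with G418 for two to three days at 30 °C.

Condense the library and grow fresh query lawns, then pin both together on SPAS or ME. Give them three days at 25 °C to sporulate, then three at 42 °C to kill unmated cells. Germinate on YES for two days, then select twice on YES with G418 and clonNAT, each at 100 µg/mL. Finally, pin onto YE without added adenine and grow three to four days at 30 °C. Test that medium beforehand with your controls.

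Photograph under fixed lighting, after a night or two at 4 °C to deepen the red. Rank redness against each plate's median, flag tiny and edge colonies, and keep strains that are pale in at least three of four spots. Include the red parent and a clr4 deletion carrying the reporter on the scoring plates. Count pink as a hit, and expect known genes such as rik1 and dcr1. Full loss of silencing can look nearly white with native ade6-m210 but pink with ade6-DN/N, so whiter hits aren't necessarily stronger. Shades vary between labs, so check the clr4 control with each ade6 allele in your cross. Genes tightly linked to the reporter and poor maters will drop out, so cross any you care about by hand.

Restreak hits to single colonies, verify the deletions by PCR, and confirm with RT-qPCR for dg/dh transcripts. If repeat robot time is scarce, a manual 384 pinner works too.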